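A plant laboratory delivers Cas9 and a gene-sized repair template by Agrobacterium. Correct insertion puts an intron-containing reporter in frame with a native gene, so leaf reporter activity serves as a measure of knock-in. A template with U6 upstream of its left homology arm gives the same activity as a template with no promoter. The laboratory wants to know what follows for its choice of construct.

Signal arises when broken chromosomal DNA pairs with the donor. Transcription may ease pairing by opening the duplex, though this is unproven. What gets opened would depend on where polymerase starts and which way it travels. Hence the gain, G = activity with promoter / activity without, belongs to one placement. A left-end G of one leaves the right-end G unknown, and that can be severalfold higher.

Before abandoning U6, therefore, place it outside the right arm, reading backward. Infiltrate all three donors with identical nuclease and guides, measure G after two days in at least three independent experiments, and advance the best.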